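When you drive SUMO2/3 modification of a protein by fusing it to the ZNF451 SUMO E3 module (residues 24 to 55), you might add MG132 to preserve the conjugates, since SUMO chains can trigger proteasomal degradation. With a p53 fusion in HEK293 cells, this backfires. Treatment with 20 µM MG132 for 4 hours lowers the SUMO2/3 signal on the fusion immunoprecipitated from cleared lysates, without significantly changing total fusion protein. In that setting, omit MG132 for a stronger signal.

MG132 also lowers free SUMO2/3. That may explain the weaker signal, because the module needs both a donor SUMO and a second SUMO on the back of the E2 enzyme. Ubiquitin competing for the same lysine is another possibility, and the advice is the same either way.

Results with proteasome inhibition differ between labs, and the decrease isn't established for other substrates, cell lines, inhibitors, doses or treatment times, so check it in your own system. MG132 is still the right choice when the proteasome is removing your conjugates.

For the inactive control, mutate both of the module's SUMO-interacting motifs (SIMs), replacing four residues in each with alanine. Making this change in the first SIM alone suppresses activity in purified reactions, but in cells that p53 fusion is still modified at a reduced level and its transcriptional activity is still repressed. On unquantified lysate blots, modified bands remain visible with the alanine mutation in either SIM alone. The double mutant shows no such bands and gives higher p53 reporter activity than the intact fusion. Lysate blots can miss faint modification, so confirm your control by immunoprecipitation.

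Before settling on a protocol, compare your fusion with MG132 and with vehicle. Use both your standard lysis and hot SDS lysis, because a cleared standard lysate misses any conjugates that become insoluble. Immunoprecipitate the fusion and divide its SUMO2/3 signal by its epitope tag signal. If MG132 raises that ratio, keep the drug. If the ratio falls only with standard lysis, switch to hot SDS lysis. If it falls with both methods or is unchanged, leave MG132 out.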